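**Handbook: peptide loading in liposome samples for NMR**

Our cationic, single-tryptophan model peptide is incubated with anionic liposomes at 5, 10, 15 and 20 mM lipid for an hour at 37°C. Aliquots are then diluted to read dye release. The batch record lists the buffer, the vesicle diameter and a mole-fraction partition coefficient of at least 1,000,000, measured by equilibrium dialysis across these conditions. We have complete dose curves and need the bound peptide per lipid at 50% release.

The natural first move is to plot the dose giving 50% release against lipid concentration and take the slope. For these samples, that is the right approach.

Such plots can mislead when a substantial share of peptide remains in solution, as often happens at tens or hundreds of micromolar lipid. Leakage may then suggest stronger partitioning than tryptophan spectra do, and free peptide must be measured. Here the lipid is millimolar and the independently measured affinity is high, so almost none is free.

1. **Confirm the binding regime.** Divide the water concentration W, 55.3 M, by the partition coefficient K. The result is at most about 55 µM, far below the lipid concentration L. The bound fraction, L/(L + W/K), is about 99% or more even at 5 mM.
2. **Use the incubation concentrations.** These describe the conditions under which the peptide acted, whereas the diluted aliquot serves only for reading.
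3. **Find the total peptide P giving 50% release on each curve.** Interpolate between neighboring doses so that all four values represent the same effect.
4. **Fit P = x(L + W/K) as a straight line.** The slope x is the bound peptide per lipid. Do not extract a new K from the intercept, which will be too close to zero to be informative.
5. **Compare the slope with each P/L.** They should agree within experimental error, because virtually all added peptide is on the membrane. If they differ, check the stock concentrations and use dynamic light scattering to look for aggregation, which concentrated suspensions can undergo.
6. **Report x with its uncertainty and lipid range.** The range tells later users where the assumption of complete binding holds.

No spectral decomposition is needed. Accounting for the remaining free peptide would change the loading by only about one percent.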